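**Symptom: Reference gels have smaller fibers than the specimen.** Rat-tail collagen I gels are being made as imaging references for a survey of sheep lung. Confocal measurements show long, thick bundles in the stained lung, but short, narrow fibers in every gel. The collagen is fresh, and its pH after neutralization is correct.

**Remedy:** Crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, approximately 200 mg/mL final. Uncrowded gels are the finest, and cooling to 4 °C is unlikely to close the gap. Add one volume of 400 mg/mL PEG in PBS to one of neutralized 2.25 mg/mL collagen, hold at 37 °C for an hour, and rinse twice. Choose larger PEG at unchanged occupancy only if you overshoot, since it shortens and thins fibers, possibly through viscosity. Validation is limited, so remeasure against the lung.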